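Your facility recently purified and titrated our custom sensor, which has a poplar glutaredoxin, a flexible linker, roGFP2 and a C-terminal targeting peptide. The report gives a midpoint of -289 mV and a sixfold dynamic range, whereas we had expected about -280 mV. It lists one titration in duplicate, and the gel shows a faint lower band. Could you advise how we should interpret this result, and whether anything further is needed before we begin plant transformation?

The result is consistent with a working sensor, and I would go ahead with transformation. A sixfold range is normal for roGFP2, depending on the wavelengths used, and the 9 mV offset may well be real. The expected -280 mV belongs to free roGFP2, and an N-terminal glutaredoxin can lower the midpoint by about this much, because attaching a domain can alter the stability of the sensor's disulfide. However, the effect may differ with your glutaredoxin and linker, and one titration in duplicate cannot establish it, so please treat -289 mV as your provisional working value.

Before you use it to report absolute potentials, I recommend these checks, which can run while the plants grow.

1. Review the titration conditions. Confirm that the midpoint is quoted for pH 7.0, since a value for pH 7.15 would explain the whole offset. The standard potential used for DTT also varies by several millivolts between sources, and air oxidation of the reductant makes the midpoint appear too negative.

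2. Repeat the titration alongside plain roGFP2, ideally on three days with fresh, degassed buffers at a measured pH of 7.0. This is the most informative check. Grx1-roGFP2 is unsuitable as the reference because it may share the shift. If both proteins shift together, the offset comes from the assay and you can use -280 mV. If the difference persists, use your measured value.

3. Identify the lower band with an anti-GFP blot or mass spectrometry. It is probably a minor cleavage product or a host contaminant. A species near 27 kDa that reacts with anti-GFP suggests linker cleavage, which would leave some sensor responding slowly, but so small a fraction should barely affect the measured midpoint.

4. Confirm that the glutaredoxin is active, since a DTT titration does not test this. The reduced fusion should respond to low micromolar GSSG within minutes, much faster than plain roGFP2.

The one thing I would do before committing to stable lines is a transient expression in Nicotiana benthamiana, which takes about three days. Check localization against a compartment marker, the response to 10 mM DTT and peroxide, and protein size on a blot. Mistargeting or extensive cleavage there would justify a redesign, whereas the present results do not.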